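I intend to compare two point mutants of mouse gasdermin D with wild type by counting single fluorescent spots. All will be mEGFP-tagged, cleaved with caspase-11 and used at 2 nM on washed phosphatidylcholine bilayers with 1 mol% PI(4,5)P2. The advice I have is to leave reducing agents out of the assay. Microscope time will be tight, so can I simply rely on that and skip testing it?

Follow the advice, but run the test too. Under the conditions you describe, a 30-minute exposure to 1 mM DTT, TCEP or 2-mercaptoethanol cuts the number of spots left on the membrane. However, laboratories don't all get the same result, so you can't say that your preparation behaves this way until you have looked. It takes just three samples.

Make your dilution and incubation buffers without reductant. There is no need to remake full-length stocks purified in 1 mM DTT, as these bind membranes after cleavage and dilution.

Next, cleave a single batch of wild type, bring it to 2 nM and split it. Give one half 1 mM of whichever reductant you would normally use, and give the other the same volume of buffer. Match the pH, taking particular care with acidic TCEP stocks, and wait 30 minutes. Your third sample is uncleaved protein, which shows what background looks like.

Put all three on the same lipids, then wash and image them alike. Work out spots per unit area, correcting for any difference in dilution. Do this before turning brightness into oligomer size, since the remaining spots cannot tell you how much signal is missing. Then compare the brightness distributions.

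Read your mutants in the same order, and don't stop at the count. Both C192A and C39A/C57A give normal density on preformed bilayers, yet they make mainly dimers and trimers and are poor at permeabilizing liposomes.

Spend the start of your first session on those three samples. Run the mutant series free of reductant unless the treated half stands well clear of background and matches or beats the untreated half on both density and brightness.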